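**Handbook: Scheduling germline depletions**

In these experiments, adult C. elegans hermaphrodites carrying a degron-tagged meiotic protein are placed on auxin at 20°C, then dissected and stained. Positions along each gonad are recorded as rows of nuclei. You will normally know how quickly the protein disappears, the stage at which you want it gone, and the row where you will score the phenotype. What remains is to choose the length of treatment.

1. **Count both positions back from the end of pachytene,** where rows narrow to two nuclei. The regions below are defined from this landmark.

2. **Divide the rows crossed in each region by that region's speed, and add the times.** Use 1.2 rows per hour from the transition zone through early pachytene, 0.79 for rows 20 to 12, and 0.57 for the last 12. This step matters most, because slowing makes mid-to-late pachytene transit about 50% longer than one row per hour suggests.

3. **Add the depletion lag,** since nuclei travel while the protein is still present.

4. **Assign stages using gonads matched to the ages at onset and dissection.** Pachytene lengthens with age, so report fractional positions against both lengths.

5. **Calibrate when possible,** because these speeds rest on small samples without auxin. Photoconvert three rows of H2B::Dendra2 at 405 nm, reimage about 10 hours later, and divide the center's shift by elapsed time. Use at least five gonads per region, with replicates. Failing that, bracket by a few hours.

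6. **Remeasure for males, older or sperm-depleted animals, other temperatures, or altered progression or ovulation.** The speeds may not transfer.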